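Desthiobiotin is only meant to be a handle for fishing out a probe with its crosslinked RNA. Built in from the start, it apparently helps the probe stick to unrelated RNAs too, and the real target can disappear into the sequencing background.

My other reading was on tandem mass tags, which label peptides for quantification. Tagged phosphopeptides can wash through enrichment tips under conditions that hold untagged ones, while purity still looks excellent. Both times, a supposedly passive addition alters what binds to what.

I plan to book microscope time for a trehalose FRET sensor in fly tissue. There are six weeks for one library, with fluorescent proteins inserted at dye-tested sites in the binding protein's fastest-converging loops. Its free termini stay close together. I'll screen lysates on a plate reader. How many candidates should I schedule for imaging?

My timetable assumes that the carrier will work regardless of what I hang on it. But extra bulk can get in the way of native contacts. My fluorescent proteins correspond to those tags, and hinge closure to the binding they disturb. I suspect that I'd get few candidates, perhaps none, and lose the booking. I can't add these labels later or count on a buffer change.

I'll book after screening, and build terminal fusions instead. Adjacent ends can supply more sensors than moving loops, probably because reorientation also changes transfer. With only one scaffold behind that comparison, I can't forecast a number. I'll make 25 constructs from five donors and five acceptors, native and circularly permuted, and schedule only those whose peaks reproducibly move in opposite directions with trehalose.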